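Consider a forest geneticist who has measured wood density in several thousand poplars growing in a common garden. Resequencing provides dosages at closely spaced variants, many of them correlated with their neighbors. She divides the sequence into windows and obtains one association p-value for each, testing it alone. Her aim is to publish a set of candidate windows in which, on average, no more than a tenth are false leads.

Knockoff selection makes each window compete against synthetic controls. Its reliability depends jointly on how controls are generated and how windows are scored. The familiar hidden Markov generator, even with 50 states, can miss its error target under marginal testing, whatever the allele frequency. Imperfect copying of correlations with causal sites is a plausible, though unproven, cause.

Sequential regression suits this score better. Tightly linked variants are clustered, and each dosage is regressed on correlated neighbors outside its cluster and their existing knockoffs. Permuted residuals are added to the predictions, with five sets generated jointly. Every version receives an ancestry-adjusted score of −log10(p), and a window's margin is the maximum minus the median of the others. Real winners are selected at the smallest threshold for which (1 + K)/(5 × max(1, R)) ≤ 0.10, where R and K count real and knockoff winners with margins reaching it.

Before publishing, she should analyze hundreds of traits simulated from her trees' genotypes with known causal sites, confirming that the false proportion averages at most a tenth.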